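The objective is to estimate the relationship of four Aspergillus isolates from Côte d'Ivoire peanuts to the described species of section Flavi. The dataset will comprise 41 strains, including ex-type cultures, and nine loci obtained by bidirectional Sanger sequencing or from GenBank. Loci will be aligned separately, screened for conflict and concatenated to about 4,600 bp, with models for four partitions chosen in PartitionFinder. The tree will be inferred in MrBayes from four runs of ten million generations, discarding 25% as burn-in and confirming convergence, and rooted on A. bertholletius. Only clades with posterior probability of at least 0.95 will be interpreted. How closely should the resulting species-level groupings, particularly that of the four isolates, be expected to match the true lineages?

Let's imagine that the runs converged and the support was high, yet we put the four isolates in the wrong place. Working backwards, we first reach the inference method. Convergence shows that the chains agree under our model, so could maximum likelihood have grouped the same sequences differently? It could at short, weakly supported branches, and posterior probabilities can be generous there. To overturn a species group, though, we would need very little signal or a strong bias, such as saturation on long branches. With about 4,600 bp from close relatives and a nearby outgroup, neither is likely. Both methods should recover much the same species clusters.

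One step further back, we reach concatenation, which forces nine loci to share one history. Incomplete lineage sorting or introgression could give us a confident but wrong branch, and weakly informative loci could pass the conflict screen simply by saying little. That is our most credible blind spot. However, it mainly affects the order of rapid splits between species. Misassigning the isolates would require several loci to mislead in the same direction, or one to dominate without being contradicted by the others. With nine loci examined separately, that is unlikely.

Finally, we reach the reference sequences, because the tree cannot tell whether a GenBank label is right. A stray mislabelled sequence from another species would usually show up as conflict between loci, while the ex-type cultures anchor the names. We would need a consistently misidentified reference at just the relevant position, and we have no reason to suspect one.

So we should expect the well supported species-level groupings to match the true lineages closely, including the placement of the four isolates within or beside the sampled species. Some relationships among very close species may remain unresolved. If the isolates form their own supported clade, recovered by several individual loci, we can reasonably read it as a real lineage.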